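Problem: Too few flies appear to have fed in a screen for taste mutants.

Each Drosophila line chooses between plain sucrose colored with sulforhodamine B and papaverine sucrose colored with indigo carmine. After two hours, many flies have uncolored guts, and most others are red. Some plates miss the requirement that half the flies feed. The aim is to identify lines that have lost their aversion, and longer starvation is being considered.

Possible cause: Indigo carmine can lose visibility in papaverine food. Flies that accepted that food then appear empty, while those that sampled both appear red. A line with little aversion could therefore fail the feeding cutoff or pass as a normal avoider. Longer starvation would not correct this.

Remedy:

1. Repeat with sulforhodamine B (0.5 mg/mL) in the papaverine food and indigo carmine (0.25 mg/mL) in plain sucrose for every line. Alternate positions, but never exchange the dyes.
2. Test color bias on separate plates with plain sucrose in both colors.
3. Compute preference as (red − blue)/(red + blue + purple). Apply the 50% cutoff to the new fraction of colored flies.

Existing counts: These cannot distinguish fading from real rejection. Regard avoidance as probably inflated and participation as a minimum, and classify no line from them.

Confirmation: The evidence for fading is qualitative, and no correction factor exists. Watch dyed food with and without your highest dose over the whole storage and assay period. Also feed each food alone and dissect the guts, remembering that low intake can cause faint color too.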